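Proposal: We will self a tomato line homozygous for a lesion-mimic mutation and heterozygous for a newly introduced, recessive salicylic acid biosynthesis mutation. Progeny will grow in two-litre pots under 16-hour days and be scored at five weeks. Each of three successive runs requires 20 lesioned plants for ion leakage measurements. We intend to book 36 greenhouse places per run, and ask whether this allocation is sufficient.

Review: The booking depends on heterozygotes behaving like wild type for a trait in which they haven't been examined. Recessiveness doesn't automatically carry over between traits or backgrounds, since a modest fall in a signal can abolish a response that has a threshold.

This probably explains why one defective copy of the salicylic acid gene SID2 prevents lesions in Arabidopsis atips1. For tomato it is only a suspicion, and some lesion mutants don't need salicylic acid at all. If it applies, however, each run would yield about nine lesioned plants instead of 27, and all three would fall short.

Please establish whether this normally recessive allele suppresses dominantly before fixing the schedule. Grow genotyped heterozygotes, homozygous for the lesion mutation, beside single-mutant controls at the same age and lighting. If they form lesions as reliably as the controls, 36 established plants should do. Until then, plan on one quarter being lesioned. Obtaining 20 with about 97.5% confidence then takes roughly 120 plants per run, with extra seed for failed germination.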